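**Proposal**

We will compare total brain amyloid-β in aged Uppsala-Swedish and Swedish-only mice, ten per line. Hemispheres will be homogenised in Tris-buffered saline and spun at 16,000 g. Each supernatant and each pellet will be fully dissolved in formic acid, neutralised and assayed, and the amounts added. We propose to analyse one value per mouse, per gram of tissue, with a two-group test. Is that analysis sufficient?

**Review**

A separation precedes the comparison, which made me pause. When groups divide differently between a kept and a discarded fraction, the kept fraction can rank them wrongly.

These lines do divide differently. Loose Uppsala-Swedish plaques probably shed fragments during homogenisation, whereas dense cores should sediment. The line with less total peptide can thus have more aggregates in its 16,000 g supernatant, yet fewer after 100,000 g. Anyone choosing tissue for soluble aggregates must weigh compactness and spin force together.

Your endpoint, though, is the sum of both fractions. Whatever moves into the supernatant is subtracted from the pellet, so the shift may well occur without changing your answer. The analysis is sufficient. Keep one summed value per mouse, and compare the lines as proposed.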